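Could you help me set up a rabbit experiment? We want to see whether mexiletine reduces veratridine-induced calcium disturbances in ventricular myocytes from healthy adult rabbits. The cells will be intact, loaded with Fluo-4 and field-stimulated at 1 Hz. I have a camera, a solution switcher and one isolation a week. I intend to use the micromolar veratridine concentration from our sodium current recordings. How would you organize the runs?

The extra peaks in this kind of recording arise because veratridine impairs sodium channel inactivation. The resulting late current shifts sodium/calcium exchange toward calcium loading, and transients appear between stimuli.

In intact myocytes from healthy adult male mice paced at 1 Hz, this takes only 20 nmol/L and a few minutes. Higher doses appear to drive those cells into irreversible overload and hypercontracture. That sensitivity isn't established for rabbit, but it is good reason to check your micromolar dose before spending an isolation on it.

Why would so little be enough? Possibly an intact cell amplifies a small current by staying depolarized longer and gaining sodium with each beat, whereas whole-cell clamp controls voltage and exchanges the cytoplasm. Alternatively, isolation, dye or illumination may leave cells near spontaneous release. Neither explanation is settled, and you needn't choose, because under both you set the dose by how your cells behave.

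I would organize it this way:

1. Choose cells that follow the stimulus regularly with no extra transients.
2. Give a few separate cells from the same isolations vehicle, 20 nmol/L veratridine or your planned dose. Follow them for as long as a complete drug run would last.
3. Tally unpaced events and hypercontracted cells. You want events that persist above the vehicle level in surviving cells. Adjust the concentration if neither dose gives that.
4. Using fresh cells and the chosen dose, record baseline, veratridine, and veratridine plus mexiletine. Superfuse each for more than two minutes and image at 20 Hz.
5. In the closing 50 seconds of each period, count the peaks that have no matching stimulus.
6. Wash out mexiletine with veratridine still flowing and look for the events to return.

Give next week's cells to the dose comparison, and take the concentration they support into the mexiletine runs.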